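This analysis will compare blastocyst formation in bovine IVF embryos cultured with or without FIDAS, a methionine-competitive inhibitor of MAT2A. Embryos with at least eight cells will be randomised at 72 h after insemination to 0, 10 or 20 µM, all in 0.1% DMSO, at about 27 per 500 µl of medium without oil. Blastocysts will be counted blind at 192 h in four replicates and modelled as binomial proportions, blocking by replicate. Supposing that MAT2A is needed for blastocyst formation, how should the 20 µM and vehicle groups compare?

The 20 µM group should yield a lower proportion of blastocysts than the vehicle group, with 10 µM probably in between. Inhibiting MAT2A reduces the supply of S-adenosylmethionine for methylation, and treatment covers compaction and cavitation, so embryos that depend on the enzyme should more often stall before forming a blastocyst. The size of the fall cannot be predicted, partly because methionine in the medium competes with FIDAS.

Five days of exposure could also harm embryos by another route. To reverse the prediction, however, an off-target action would have to improve development enough to offset the loss of a required enzyme, which is implausible. General toxicity would only widen the gap. All groups share the same 0.1% DMSO, and randomisation and blind counting protect the comparison.

We will report the odds ratio against vehicle with its 95% confidence interval, alongside the percentages for each replicate. An odds ratio below one will be read as the outcome expected if MAT2A is required, supporting that requirement without alone proving the mechanism.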